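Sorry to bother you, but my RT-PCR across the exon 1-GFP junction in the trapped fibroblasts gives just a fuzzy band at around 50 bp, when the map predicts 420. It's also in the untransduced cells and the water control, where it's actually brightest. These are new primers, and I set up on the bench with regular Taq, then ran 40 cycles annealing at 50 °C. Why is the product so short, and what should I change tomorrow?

That band is almost certainly primer dimer, which needs no template and is often brightest in water. Room-temperature setup, low annealing temperature and 40 cycles all encourage it.

Tomorrow, use hot-start Taq, or set up on ice and load a preheated block. Try 0.2 µM of each primer, a 56 to 64 °C gradient, 30-second extensions and 32 cycles. Keep both negative controls, and add housekeeping and GFP-only reactions to check the cDNA and reporter expression.

If those work but you still get only dimer, redesign the primers, avoiding complementary 3′ ends. If a second pair also fails, the transcript may not join exon 1 as predicted, and 5′ RACE from GFP will show what it does join.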